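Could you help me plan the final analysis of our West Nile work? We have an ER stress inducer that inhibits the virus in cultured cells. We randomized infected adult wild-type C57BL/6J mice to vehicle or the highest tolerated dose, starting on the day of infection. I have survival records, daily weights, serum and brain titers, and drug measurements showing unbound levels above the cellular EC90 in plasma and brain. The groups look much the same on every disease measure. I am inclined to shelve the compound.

Overlapping outcomes arise when a drug does too little, when too little of it reaches the infection, or when noise hides its effect. Host-directed compounds have another route to failure in mice without interferon receptors, since the drug may need signaling that the animal cannot provide. That would call for comparing primary cells from the deficient strain and normal mice before deciding. Your C57BL/6J mice have those receptors, so the standard analysis applies.

1. Write down the primary endpoint and minimum useful benefit from your protocol. Use these to judge the result, so that a stray favorable measurement does not drive the decision.

2. Account for every randomized animal, and check that humane endpoints were applied identically in both groups.

3. Confirm that your drug measurements include the end of the dosing interval. Coverage at trough makes underexposure an unlikely explanation.

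4. Plot Kaplan-Meier curves, run a log-rank test, and report the hazard ratio with its 95% confidence interval. A small shift in median survival does not by itself show benefit or harm.

5. For serum and brain at each planned time, calculate mean log10 vehicle titer minus mean log10 treated titer, again with an interval. State how you handled samples below the detection limit.

6. Analyze weights with a model that allows for repeated measurements, remembering that later values come only from survivors. Review the clinical records for toxicity.

7. Compare the intervals with your minimum useful benefit. If they exclude it, shelve the compound for this indication. If they are wide enough to include it, describe the experiment as imprecise and weigh whether a repeat merits the animals.

Provided the estimates are reasonably tight, your inclination is right. Report that this regimen showed no useful efficacy against West Nile virus in immunocompetent mice at adequate exposure.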